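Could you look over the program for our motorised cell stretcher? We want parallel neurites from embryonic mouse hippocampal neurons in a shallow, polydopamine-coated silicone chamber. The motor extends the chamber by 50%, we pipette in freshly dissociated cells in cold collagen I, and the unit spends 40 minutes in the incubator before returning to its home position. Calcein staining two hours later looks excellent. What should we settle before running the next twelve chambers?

Move the return to home to about five minutes after loading, with the unit at room temperature and the collagen still partly liquid. Only afterwards give it 30 minutes at 37 °C and add medium.

Your present program compresses a finished gel, just as unclamping a mould by hand would. That can kill most neurons within three days, even rounded ones that stain well at two hours. It also buckles the network. Newly formed, short fibrils can apparently still rotate, so an early return aligns them perpendicular to the motor's travel and spares the cells.

A warm motor housing could speed gelation, so image labelled collagen in this chamber and program the earliest return that aligns it well. Three minutes is usually too soon. You can also reduce the extension to 30–40%, since more adds little alignment, but do not rely on that to make a late return safe.

The evidence for delayed death is qualitative and limited to embryonic hippocampal neurons at 50% stretch. Before committing all twelve chambers, compare one with an unstretched chamber on day 3, using live/dead staining and a metabolic assay.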